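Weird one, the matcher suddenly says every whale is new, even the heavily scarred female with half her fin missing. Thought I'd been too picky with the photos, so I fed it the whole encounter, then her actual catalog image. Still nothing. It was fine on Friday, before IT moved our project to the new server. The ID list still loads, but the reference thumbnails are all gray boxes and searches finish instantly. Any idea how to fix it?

The move most likely broke the path to your reference images and their matching index. The ID list loads from the database, but the matcher has nothing to compare against, so it instantly calls everything new. Your photos are fine.

Back up the database, then find one reference image's stored path in the settings or error log and try opening it from the machine running the matcher.

If it points to the old server, update the image folder setting or use the relink tool. If the path is right and the file opens, ask IT to give the matcher's own account read access to the images and write access to its cache. If the file is missing, have them copy over the image and index folders with the structure intact. Ask them now to keep the old server's copy.

Once the thumbnails return, restart and try that female's catalog image, which should match itself first. If it doesn't, rebuild the feature index. Failing that, ask IT to restore Friday's setup at the original path, and send the log to the software's maintainer.

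Rerun every search made since the move, and merge any duplicate IDs it created.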